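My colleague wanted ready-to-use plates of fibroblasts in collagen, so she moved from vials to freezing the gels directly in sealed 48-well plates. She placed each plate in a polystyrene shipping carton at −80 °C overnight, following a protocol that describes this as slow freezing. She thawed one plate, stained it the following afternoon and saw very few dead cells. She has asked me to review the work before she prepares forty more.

The carton's cooling rate is still unknown. Even purpose-built passive containers vary around threefold, and next-day staining can overlook cells that later stall or die.

She should log medium-filled center and edge wells, with the carton packed as intended, for about four freezes. If passing from −10 to −40 °C takes well under 30 minutes, she should add insulation and remeasure. Since plates may behave differently from vials, approval should also await one-day and four-day comparisons of dead fraction, total cells and IL-8 output with an unfrozen plate.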